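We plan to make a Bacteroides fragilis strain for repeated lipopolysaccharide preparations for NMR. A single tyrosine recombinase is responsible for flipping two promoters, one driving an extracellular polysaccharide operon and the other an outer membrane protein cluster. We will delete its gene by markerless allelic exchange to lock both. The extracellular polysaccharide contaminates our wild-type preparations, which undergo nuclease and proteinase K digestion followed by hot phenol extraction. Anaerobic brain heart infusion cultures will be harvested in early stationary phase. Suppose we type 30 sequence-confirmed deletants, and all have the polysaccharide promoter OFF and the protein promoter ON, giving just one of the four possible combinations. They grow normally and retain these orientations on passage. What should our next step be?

Begin with what the strain is for. You need cells that make lipopolysaccharide without the contaminating extracellular polysaccharide, and that stay that way between batches. Your deletants have that promoter OFF, grow normally and hold their orientation on passage.

Is it suspicious that all 30 are alike? Deleting the recombinase freezes whichever arrangement a cell had when the enzyme disappeared. If most parental cells were in this state, or the deletants descended from a few integrants, uniformity is just what you would expect. The four combinations need not be equally common. A minority of productive cells could also account for the contamination in wild-type cultures. You would need the other combinations to study what each locus does, but your preparation needs only this one.

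Next, consider what else has changed relative to the wild type. The outer membrane protein cluster is now ON in every cell, so there may be more of those proteins in the starting material. Proteinase K followed by hot phenol is well suited to removing them. They could conceivably alter the lipopolysaccharide, but nothing given suggests that they modify it, and normal growth argues against a serious envelope disturbance. That possibility does not justify building another strain.

Could the polysaccharide return? Another recombinase might occasionally act on the site, but a single enzyme is responsible here, and stability on passage supports the lock. Markerless, sequence-confirmed deletion also leaves little reason to suspect effects on neighbouring genes.

What promoter typing cannot tell you is the purity of the extract. B. fragilis makes capsular polysaccharides under separate control, and these may still accompany lipopolysaccharide through phenol extraction. That possibility existed in the wild type too, and it is best judged in the material you were going to prepare anyway.

Take one confirmed deletant forward, freeze a master stock, and make your lipopolysaccharide by the planned method, without screening for further combinations. As the single check, compare the first batch's proton NMR spectrum with that of a wild-type preparation to confirm that the contaminant signals have gone and the sample is usable. I am quite confident that this is the strain you need.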